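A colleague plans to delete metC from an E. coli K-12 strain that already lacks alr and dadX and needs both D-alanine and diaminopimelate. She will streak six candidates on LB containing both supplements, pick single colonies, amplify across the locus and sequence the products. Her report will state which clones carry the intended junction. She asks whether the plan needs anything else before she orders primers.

The plan is sound. With this genotype, the choice of agar deserves a moment's thought, because it matters when someone counts cells that grow without their supplement. Some E. coli strains of this kind give about ten times as many D-alanine-independent colonies on brain-heart infusion agar with sucrose and magnesium as on LB. Even the clear benefit of a metC deletion on LB can become uncertain there. A containment claim therefore calls for both media, the higher confirmed frequency, and a persistence test where the strain will be used.

Her report, however, concerns only the DNA at one locus. Her plates supply both precursors and serve simply to provide template. The junction will read the same whichever agar fed the colony, so a second medium would tell her nothing.

She should use primers that bind outside the homology arms, run the parent and a no-template control alongside the candidates, and sequence products of the expected size. She can order the primers and grow all six candidates on supplemented LB as planned.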